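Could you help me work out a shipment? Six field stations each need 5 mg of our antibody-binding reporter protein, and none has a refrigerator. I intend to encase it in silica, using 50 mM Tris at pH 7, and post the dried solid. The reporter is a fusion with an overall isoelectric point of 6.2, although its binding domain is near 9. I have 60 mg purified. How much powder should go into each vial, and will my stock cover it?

At a planning figure of 0.27 mg of protein per milligram of powder, each vial needs about 19 mg. However, your planned reaction may produce almost nothing to weigh. A protein with an overall isoelectric point of 6.2 can escape collection in Tris despite its basic domain. Settle the buffer before promising shipments.

1. Exchange a small portion into 50 mM glycine at pH 7.4, with no Tris or additives. Capture can be nearly complete in this solution. It buffers poorly, so keep checking the pH.
2. Prepare 1 mL reactions at 1 mg/mL in glycine, your Tris buffer, and Tris with 20 mM calcium chloride as a fallback. Include blanks without protein. The evidence for glycine is limited, which makes this check necessary. Skip magnesium, which could fill your vials with solid containing little reporter.
3. Add prehydrolysed tetraethyl orthosilicate at 1:50. An hour later, centrifuge at 14,500 × g, wash with water and assay both liquids. Capture equals 1 − (protein mass in supernatant and wash)/(input mass).
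4. Take 50 mg through the best condition. Collect on 0.7 μm glass fibre, assay the filtrate, wash, and dry for 24–48 hours. Good capture should give roughly 125–175 mg, against the 114 mg you need.
5. Release a weighed sample for one hour. Per milligram, use 1 mL of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9, then exchange the buffer. This requires hydrofluoric acid precautions, so confirm that every station can do it safely.
6. Hold powder and untreated solution at 37 °C for seven days, and separate samples at 95 °C for 2.5 hours. Compare them with unstressed reporter by SDS-PAGE, circular dichroism, light scattering and activity.

Finally, check recovery against input. Set the fill weight by dividing 5 mg by the protein actually recovered per milligram of powder.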